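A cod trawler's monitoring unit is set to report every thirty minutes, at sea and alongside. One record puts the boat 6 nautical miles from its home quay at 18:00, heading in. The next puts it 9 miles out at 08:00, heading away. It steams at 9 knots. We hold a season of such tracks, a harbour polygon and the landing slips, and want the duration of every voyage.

Neither record lies in harbour, so the polygon yields one continuous voyage. Yet any call must satisfy gap = inward travel + stop + outward travel. With distances d1 and d2 and speed v, it follows that stop = gap − (d1 + d2)/v.

Here, fourteen hours minus 100 minutes leaves over twelve hours. Given the headings, split if this exceeds a threshold tuned on that port's known voyages, and corroborate with a landing slip. Arrival is then 18:00 + d1/v = 18:40, and departure is 08:00 − d2/v = 07:00. Merely flagging the gap would supply neither time.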